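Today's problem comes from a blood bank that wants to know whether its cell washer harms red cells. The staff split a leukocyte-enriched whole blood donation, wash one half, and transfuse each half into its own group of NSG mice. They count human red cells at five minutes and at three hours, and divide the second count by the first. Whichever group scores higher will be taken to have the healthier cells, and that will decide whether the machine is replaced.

Think about when that denominator is collected. Five minutes is long enough for a good share of human cells to be pulled out of a mouse's bloodstream. With the unwashed blood, you are starting at the bottom of a valley, and as cells apparently drift back, the score tends to go over 100%. Washing weakens that comeback. So the washed half can lose this contest even if the machine does no harm whatsoever.

What should they do? They should begin with leukoreduced red cells, which decline without the rebound, and split those. They should give mice of similar weight the same dose, about a billion cells in 200 µl, with about 20 µl of washed fluorescent mouse red cells mixed in. The first bleed belongs at a fixed two or three minutes. At every time point, the human-to-tracer ratio over the injected ratio tells them the recovery.

They should also sample beyond four hours and include diamide-damaged cells, whose faster removal shows up from about then. This model has had little independent testing, and that control tells them whether they can detect damage at all.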